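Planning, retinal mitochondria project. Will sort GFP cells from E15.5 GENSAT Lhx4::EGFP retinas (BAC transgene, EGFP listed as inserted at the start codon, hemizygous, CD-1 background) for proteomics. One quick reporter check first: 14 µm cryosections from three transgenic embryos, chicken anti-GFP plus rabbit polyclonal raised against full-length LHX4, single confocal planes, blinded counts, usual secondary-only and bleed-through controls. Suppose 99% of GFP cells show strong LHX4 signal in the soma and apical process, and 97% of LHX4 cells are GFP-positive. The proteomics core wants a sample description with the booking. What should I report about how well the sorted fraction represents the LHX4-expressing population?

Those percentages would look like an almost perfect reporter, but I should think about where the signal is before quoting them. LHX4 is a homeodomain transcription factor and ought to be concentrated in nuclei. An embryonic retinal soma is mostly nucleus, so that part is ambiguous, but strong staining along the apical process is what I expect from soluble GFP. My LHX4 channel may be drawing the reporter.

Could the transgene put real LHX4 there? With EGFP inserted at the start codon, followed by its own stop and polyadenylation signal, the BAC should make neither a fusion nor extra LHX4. But have I any evidence that it was built exactly as listed? I have only the description, and the BAC was made from the Lhx4 locus. If the junction retained some coding sequence in frame, GFP would carry a piece of LHX4 wherever it went, including the apical process. A polyclonal against the full-length protein could bind that piece while my secondary-only and bleed-through controls stayed clean.

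Both channels would then show the same molecule, giving near-perfect overlap even if the reporter marked the wrong cells. Bright fusion staining could also make me overlook dim, truly positive nuclei, inflating the 97%. Cross-reaction with GFP or the chicken primary would be just as circular, and the images alone can't separate these causes.

I'll stain non-transgenic littermates alongside, looking for purely nuclear signal at higher gain, and sequence the junction from the 5′ untranslated region into GFP. If the antibody sees the reporter, fidelity will need an independent readout. The booking will say “GFP-positive cells from E15.5 Lhx4::EGFP retina, correspondence to endogenous LHX4 not yet established”, with neither percentage quoted.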